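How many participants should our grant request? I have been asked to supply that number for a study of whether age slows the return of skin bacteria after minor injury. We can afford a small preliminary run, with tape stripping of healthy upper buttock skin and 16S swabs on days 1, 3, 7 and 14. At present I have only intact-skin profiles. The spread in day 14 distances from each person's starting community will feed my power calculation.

My sample size will only be as sound as that starting community. If I define it from the fresh wound, I may be estimating the variance of contamination, because about 15 strips take bacterial DNA below detection. If I use only the surface, I may miss recovery toward the deeper community that day 14 samples tend to resemble.

I will therefore budget for a deep baseline at about 10 strips and reserve 15 for wounding. That boundary rests on little evidence and labs disagree, so a qPCR series at 0, 5, 10 and 15 strips comes first. The deepest level that reliably clears the blanks will set my reference.

Each person then needs seven patches. Three on one buttock supply the 0-, 5- and 10-strip baselines, swabbed once on day 0 alongside air blanks. Four wounds on the opposite side supply one untouched patch per visit.

I will compute within-person weighted UniFrac distances to the surface and deep references, then use their day 14 standard deviations, with the smallest age effect worth detecting, to size the study.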